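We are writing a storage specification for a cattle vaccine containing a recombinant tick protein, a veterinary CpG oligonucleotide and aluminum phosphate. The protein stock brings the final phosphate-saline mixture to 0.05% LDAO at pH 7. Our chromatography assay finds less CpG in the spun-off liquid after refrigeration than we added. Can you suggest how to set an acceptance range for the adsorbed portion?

Establish that it is adsorbed before setting a range. Your adjuvant and CpG are both negative, so detergent incompatibility is the first explanation to test. That much LDAO can apparently precipitate CpG with nothing visible, including in an aluminum-free control. Findings vary between labs, and your oligonucleotide needs its own check.

Store replicate aluminum-free CpG samples with zero, reduced and 0.05% LDAO alongside the vaccine. Spin and assay them identically, using standards of your own CpG. Divide each concentration by the zero-detergent result to obtain recovery. If it falls short, leave out ingredients individually to identify the cause.

Repeat with protein present and over the storage period, since even a few thousandths of a percent LDAO may cause losses with antigen. Specify adsorption as 1 − (vaccine supernatant concentration/control concentration) only where recovery is complete within replicate error.

If the protein needs its detergent, try adsorbing CpG to aluminum hydroxide in about 2 mM phosphate before adding protein. That appears protective, but verify it during storage.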